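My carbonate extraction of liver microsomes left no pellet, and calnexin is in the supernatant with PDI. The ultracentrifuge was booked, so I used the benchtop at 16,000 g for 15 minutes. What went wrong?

The spin was almost certainly too gentle. Carbonate opens microsomes into small membrane sheets and strips off their ribosomes and contents, so they barely sediment at 16,000 g for 15 minutes. PDI belongs in the supernatant, and the calnexin is most likely still in membranes floating alongside it.

If you still have the supernatant, kept cold and free of SDS or TCA, spin it at 100,000 to 200,000 g for an hour at 4 °C. Calnexin coming down while PDI stays up confirms the diagnosis and rescues the experiment. A tabletop ultracentrifuge will do it in about 30 minutes if you can borrow one. Otherwise, wait for a slot, since even a long benchtop spin gives incomplete recovery.

For a fresh attempt, dilute 100 to 200 µg of microsomes to no more than 1 mg/ml in fresh, ice-cold 0.1 M sodium carbonate, about pH 11.5, and leave them on ice for 30 minutes before spinning. Check that your tubes tolerate alkali, as polycarbonate can crack. Mark the outer wall, because the pellet can be a nearly invisible film, and dissolve it directly in SDS sample buffer. Precipitate the supernatant with 10 to 15% TCA, wash with cold acetone, and load equal proportions of input, supernatant and pellet.

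If calnexin still stays up, check for carryover from the microsome buffer. Dense sucrose from a gradient slows sedimentation, and detergent can solubilise calnexin. For sucrose, dilute and pellet the microsomes before extraction. For detergent, start from an aliquot that has never seen any. Run a parallel tube in neutral isotonic buffer, where both markers should pellet, to separate a problem with the microsomes or spin from one with the extraction.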